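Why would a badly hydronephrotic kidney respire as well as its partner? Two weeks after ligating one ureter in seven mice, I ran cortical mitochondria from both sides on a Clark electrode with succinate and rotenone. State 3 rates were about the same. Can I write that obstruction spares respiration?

Run a new cohort with concurrent sham-operated mice before you write that. By day 14, mitochondria in the untied kidney can be substantially impaired too, possibly through extra workload or circulating signals, so matching rates may mean that both sides fell. Process sham, ligated and opposite kidneys together at equal protein concentration, and compare each side with sham using confidence intervals. Ligated minus sham estimates the effect of obstruction. Until then, report that you detected no difference between kidneys and cannot distinguish no effect from a bilateral one.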